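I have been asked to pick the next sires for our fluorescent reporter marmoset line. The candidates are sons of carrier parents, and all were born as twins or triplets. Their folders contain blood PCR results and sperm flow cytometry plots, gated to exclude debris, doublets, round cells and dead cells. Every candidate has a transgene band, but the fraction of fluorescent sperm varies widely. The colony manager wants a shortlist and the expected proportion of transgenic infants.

Before sorting anyone, I need to know who inherited the transgene. Marmoset littermates swap blood stem cells before birth, so those bands could belong to siblings. The plots cannot settle it, because a non-carrier can have roughly a third of his sperm score positive without detectable transgene in their DNA. That observation rests on little evidence, so I cannot turn it into a cutoff.

I will grow skin fibroblasts, freeze and thaw them, and reculture for at least five days to deplete blood cells. Cultures from females with male littermates should then lack SRY, which checks the depletion. Next I will run transgene and host-gene PCR on each candidate's fibroblasts and sperm, alongside known positives and negatives.

Males positive in both make my shortlist. From those negative in both, I expect no transmission. Weak or conflicting results need a repeat on purified sperm, since semen can contain immune cells.

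For one inherited hemizygous insertion, I will predict 50% transgenic infants regardless of brightness, then check by genotyping their depleted fibroblasts.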